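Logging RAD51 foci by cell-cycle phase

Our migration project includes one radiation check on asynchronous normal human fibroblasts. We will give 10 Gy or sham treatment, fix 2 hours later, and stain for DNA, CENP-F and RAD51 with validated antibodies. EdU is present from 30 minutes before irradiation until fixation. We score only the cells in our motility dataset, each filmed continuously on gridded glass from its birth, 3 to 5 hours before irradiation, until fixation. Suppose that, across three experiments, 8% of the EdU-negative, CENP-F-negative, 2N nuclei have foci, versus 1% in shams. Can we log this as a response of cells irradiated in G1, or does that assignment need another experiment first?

RAD51 foci normally belong to S and G2, so my first suspicion is that some of these nuclei are later in the cycle than they look. An early S-phase cell can have essentially 2N DNA and little CENP-F. However, EdU was present from before irradiation until fixation, so a cell replicating at exposure, or starting afterwards, should be labelled. Even 10 Gy reduces DNA synthesis without abolishing it. A cell that had only just fired its first origins might escape detection, but these cells were 3 to 5 hours old, well short of the usual G1 length in normal fibroblasts. I cannot plausibly get seven extra percentage points from that sliver.

Next I wonder about cells irradiated in G2 that divided and carried their damage into 2N daughters. Those could be negative for both markers, and fixed images alone would leave the possibility open. Here the films close it, because every scored cell was born hours before exposure and followed until fixation. A G2 cell that lost CENP-F without dividing fails on both its age and its DNA content.

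Could the foci be inherited lesions or staining background? Both should appear equally in the shams, which sit at 1%, and the antibodies are validated. Some newborn cells might be heading towards quiescence, but they would still have been postmitotic and unreplicated when irradiated, which is what this assignment requires. Using the motility dataset restricts the finding to young, tracked cells without undermining their phase.

I would log this as a radiation-induced RAD51 focus response in cells irradiated in G1, 3 to 5 hours after birth: 8% versus 1% in shams, 2 hours after 10 Gy. I am confident in that assignment, and it needs no further experiment.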